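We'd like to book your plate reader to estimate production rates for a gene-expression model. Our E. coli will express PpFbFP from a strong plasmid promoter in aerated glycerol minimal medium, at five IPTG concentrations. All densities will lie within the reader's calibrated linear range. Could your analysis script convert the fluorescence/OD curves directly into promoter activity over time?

OD saturation is the usual concern, but your density range rules it out.

The conversion, however, extracts an input rate from a net amount, and any unmeasured loss gets booked as reduced input. Dextran uptake in fly cells has this ambiguity: a drug that slows both entry and exit can seem to do nothing. Our script allows for dilution by growth, but would treat destroyed PpFbFP as never made, giving your model rates that are too low.

In your conditions, PpFbFP fluorescence/OD falls even with an unchanging promoter, partly through degradation and perhaps through want of flavin. Please book once you have iLOV and matching YFP constructs to run together at all five concentrations. We will calculate net production as c(μ + s), where c is background-corrected fluorescence/OD, μ is growth rate and s is the slope of ln(c) against time. Treat its trends as promoter behaviour only where the two reporters agree.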